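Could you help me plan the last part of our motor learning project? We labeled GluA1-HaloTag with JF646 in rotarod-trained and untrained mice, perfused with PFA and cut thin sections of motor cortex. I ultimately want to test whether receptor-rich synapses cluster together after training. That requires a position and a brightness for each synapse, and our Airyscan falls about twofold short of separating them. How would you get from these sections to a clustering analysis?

Protect brightness first, since it decides which synapses count as receptor-rich. Expand twofold in pure water with no softening. The usual protease or hot SDS can let receptor escape the gel, taking its covalently bound dye along.

Give sections an hour in PBS with 0.033 mg/ml acryloyl-X. Make up 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED in PBS, and shake them in it for 30 minutes on ice. After an hour in chambers at 37°C, trim and wash in pure water three times, an hour each. You won't need PBS to hold them back, because intact tissue in this gel stops near double size.

Water hasn't worked for every lab, so try a spare section. Compare landmark spacing and total background-corrected signal before and after, and inspect for tears or warping.

Then acquire Airyscan stacks, segment, subtract local background and divide distances by your measured expansion factor. Test clustering against brightness values shuffled among synapse positions, and compare groups by mouse.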